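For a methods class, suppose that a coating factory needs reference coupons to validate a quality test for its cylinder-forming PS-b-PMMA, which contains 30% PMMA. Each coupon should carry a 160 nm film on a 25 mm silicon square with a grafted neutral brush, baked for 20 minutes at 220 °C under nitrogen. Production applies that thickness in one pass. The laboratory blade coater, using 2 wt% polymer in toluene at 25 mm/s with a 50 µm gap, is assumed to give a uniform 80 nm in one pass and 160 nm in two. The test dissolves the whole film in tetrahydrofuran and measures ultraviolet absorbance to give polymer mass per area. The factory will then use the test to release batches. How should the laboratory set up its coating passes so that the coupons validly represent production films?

Does it matter that production uses one pass and the laboratory needs two? It would if the test responded to something that depends on coating history. A second pass could redissolve the first layer and alter cylinder orientation or defects. But the test dissolves the whole film, erasing that structure before anything is measured.

Could the second pass remove polymer or leave it patchy? That is plausible with toluene, but the stated result is a uniform 160 nm. At equal thickness and composition, baked films have essentially equal mass per area, however their cylinders lie. The styrene fraction, which supplies most of the absorbance near 260 nm, is also unchanged.

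Could two passes trap more toluene, which absorbs in the same region? The bake is far above the glass transitions of both blocks. Assuming a conservatively low diffusion coefficient of 10⁻¹⁰ cm²/s, the escape time is roughly thickness squared over that coefficient, or (1.6 × 10⁻⁵ cm)² ÷ 10⁻¹⁰ cm²/s ≈ 3 seconds. Against a 20 minute bake, even tenfold slower diffusion would not change my decision.

Might the brush contribute, or the bake leave insoluble material? The brush is grafted and should stay on the silicon. This bake under nitrogen should not appreciably crosslink the polymer, and neither effect would depend on the number of passes.

Is anything gained by reformulating to reach 160 nm in one pass? I see nothing that this test could detect, and it would mean replacing a process that already gives the right amount of the right polymer.

I would use two passes at the existing settings of 2 wt%, 25 mm/s and a 50 µm gap, followed by the specified bake. I am highly confident that these coupons will represent production films for this measurement of mass per area.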